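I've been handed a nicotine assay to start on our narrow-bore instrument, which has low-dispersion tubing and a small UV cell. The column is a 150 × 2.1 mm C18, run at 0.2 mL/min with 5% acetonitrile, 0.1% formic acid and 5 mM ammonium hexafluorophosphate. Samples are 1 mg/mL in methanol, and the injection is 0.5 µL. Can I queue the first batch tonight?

Broadening outside the column is the standard objection to narrow bores, but this instrument is plumbed for them. What gives me pause is that the retention comes from a lightly dosed additive, and every injection introduces a slug of strong solvent without it. Where that is so, the familiar allowances for injection volume can be much too generous, and peak shape may not even repeat. I don't have an established mechanism from which to calculate a safe limit.

On a 150 × 4.6 mm column with this eluent, 1 µL of methanolic nicotine can give irregular, shifting shapes, although it is below 0.1% of the void volume. Halving it to 0.5 µL removes the trouble there, which makes my plan look safe. But my column has only about a fifth of that volume, so my 0.5 µL corresponds to roughly 2.4 µL on the wider one. Scaling gives me grounds for suspicion only, but I could spend the night collecting peaks that I can't integrate reliably, then blame the packing.

The batch waits, then. I'll bring the aqueous component to 20 mM salt and have samples and standards made in mobile phase where possible. If I'm tied to methanol and 5 mM, the equivalent of the safe injection is about 0.1 µL, provided the autosampler can deliver that precisely. I'll overlay six runs with the final solvent, volume and highest concentration. If their shapes differ, I'll compare solvents at equal load, then volumes at constant mass, since this column is also easier to overload. I'll queue the samples once widths and tailing hold steady.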